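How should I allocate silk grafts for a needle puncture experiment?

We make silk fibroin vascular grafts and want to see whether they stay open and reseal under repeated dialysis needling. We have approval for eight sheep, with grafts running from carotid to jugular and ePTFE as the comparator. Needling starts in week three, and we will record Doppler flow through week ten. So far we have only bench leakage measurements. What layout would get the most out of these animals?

Most people would start with silk on one side and ePTFE on the other, making each sheep its own control. The catch is that this puts both jugulars at risk. In goats, engineered and ePTFE grafts alike can narrow the vein near the anastomosis. When that happens on both sides, the head may drain so poorly that brain edema forces euthanasia within about a month, just as your needling gets going.

The goat evidence is sparse, not every lab sees the problem, and sheep may have different collateral drainage. Check the anatomy with your veterinarian and watch your earliest scans. Meanwhile, I would take these precautions.

1. Above all, use just one side of each neck. Leave the other jugular alone, or do a sham operation if you need that control. This keeps a drainage route in reserve without protecting the grafted vein itself.

2. Draw lots for four silk and four ePTFE sheep, with two left and two right in each group. That addresses feasibility, but ranking patency needs a larger flock.

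3. If you must use both sides, write down neurological humane endpoints and take a few sheep past four weeks first. Divide the number you need at the end by one minus the expected loss fraction. Borrowing a rough one third from goats, you would enroll twelve to keep eight. Replace that guess as your results arrive.

4. Look at both outflow veins during weekly graft scans. If both narrow, think of the brain first, call the veterinarian and check more frequently, even if the sheep seems well. Seizures, blindness, unsteadiness, head pressing, dullness or head swelling demand emergency attention regardless of flow.

5. Before blaming an occlusion on clots from needling, section the venous anastomosis and downstream vein for neointimal hyperplasia. Examine the brain of any sheep that dies early.

6. Count every graft you implanted when reporting patency. Dropping sheep lost to stenosis selectively removes bad outcomes.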